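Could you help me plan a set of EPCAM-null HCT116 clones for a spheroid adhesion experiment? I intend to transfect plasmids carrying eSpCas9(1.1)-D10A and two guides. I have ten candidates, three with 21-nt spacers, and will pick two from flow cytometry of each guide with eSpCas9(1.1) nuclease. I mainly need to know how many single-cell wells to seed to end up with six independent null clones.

The well count depends on the knockout fraction your pair gives with the nickase, so measure that first. Single-guide nuclease scores can mislead you here. A poor cutter can work well in a D10A pair, and one of your 21-nt guides could be in the best combination even if it looks disappointing alone.

Use the nuclease run to find strong partners. Match the weaker guides to them on opposite strands, with PAMs pointing outward and no more than roughly 100 bp between them. Transfect each pair with eSpCas9(1.1)-D10A. At equal total DNA, include single nicks, the weak guides with nuclease, a non-targeting guide and an established pair. Keep a weak guide when its pair clearly outperforms both single nicks and its own nuclease result, then rank all pairs by EPCAM loss.

For the winner, calculate wells = 6 / (null fraction × fraction of seeded wells that yield a clone). That gives six clones on average, so seed about twice that number and confirm the clones by genotyping.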